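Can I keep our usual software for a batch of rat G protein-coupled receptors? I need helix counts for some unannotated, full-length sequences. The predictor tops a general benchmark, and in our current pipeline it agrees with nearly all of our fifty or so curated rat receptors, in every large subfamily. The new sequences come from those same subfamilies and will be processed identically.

Yes. Trouble arises when a general score is your only evidence, since some highly rated tools miscount about half of one human set of these receptors. Performance and rankings also shift from lab to lab. You would then use curated annotation or an evidence-constrained consensus while checking several predictors locally. But your agreement with curated receptors already measures what matters, for the same subfamilies and the same pipeline, so another lab's poor result is no reason to switch. Run the batch as usual and look over any count other than seven.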